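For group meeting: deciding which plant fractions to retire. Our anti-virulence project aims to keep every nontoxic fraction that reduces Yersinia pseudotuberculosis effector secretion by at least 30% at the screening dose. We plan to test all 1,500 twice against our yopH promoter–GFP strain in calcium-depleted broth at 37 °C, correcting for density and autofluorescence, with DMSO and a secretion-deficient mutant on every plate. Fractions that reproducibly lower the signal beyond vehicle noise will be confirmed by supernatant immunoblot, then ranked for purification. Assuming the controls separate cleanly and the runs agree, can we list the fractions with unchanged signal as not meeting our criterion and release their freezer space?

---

What does an unchanged signal tell me? It says that the yopH promoter produced about the usual amount of GFP. Your criterion concerns protein leaving the cell. Are the two linked tightly enough to discard material?

There is a real link. In low calcium, Yersinia exports the negative regulator LcrQ, and yop expression rises. A disabled apparatus retains LcrQ, so the mutant should look dim. But that control tests a complete block. It does not show what a 30% reduction looks like.

Could secretion fall while GFP stays high? I think it could. A partly inhibited apparatus may still export enough LcrQ to relieve repression. A fraction could also impair effector recognition or chaperone function while sparing regulator export. Stable GFP made before a slow inhibitor acts would further hide the change. Any of these fractions could meet your criterion.

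What about false hits? Density and autofluorescence corrections handle much of that risk, and the immunoblot will reject fractions that merely quench GFP. But only fractions that lower the signal reach the blot. Nothing checks the negatives. Would agreement between runs help? It reduces random misses, but a biological blind spot will repeat.

Could you blot a small sample of the negatives instead? That would catch a widespread problem. It could easily miss a few active fractions among 1,500, and you aim to keep every one.

So I would not release the space yet. I am confident that this screen cannot exclude a 30% secretion defect, though I cannot say how many it would miss. List those fractions as having no reporter effect. Retire them only after a direct supernatant test, such as a plate-format Yop dot blot or ELISA, shown with diluted control supernatant to resolve a 30% drop.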